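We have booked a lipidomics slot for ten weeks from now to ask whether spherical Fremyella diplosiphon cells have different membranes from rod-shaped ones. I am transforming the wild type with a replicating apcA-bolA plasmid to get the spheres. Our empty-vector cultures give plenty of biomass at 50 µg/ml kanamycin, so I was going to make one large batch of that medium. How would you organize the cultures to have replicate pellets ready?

Make that medium with 3.5 µg/ml kanamycin for both strains, and keep spare cultures near 2. Your overexpressor will probably sustain under a tenth of the vector's dose, perhaps because selection drives up plasmid copies and BolA. Spend the first weeks on several subcultures, since a starter can grow at roughly quadruple the sustainable concentration. Centrifuge a sample each time, and step down if the supernatant turns blue or pink, because lysing cells would distort your lipid profiles. Evidence for the exact ceiling is slim, so trust those checks, and confirm excess BolA by immunoblot before harvesting.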